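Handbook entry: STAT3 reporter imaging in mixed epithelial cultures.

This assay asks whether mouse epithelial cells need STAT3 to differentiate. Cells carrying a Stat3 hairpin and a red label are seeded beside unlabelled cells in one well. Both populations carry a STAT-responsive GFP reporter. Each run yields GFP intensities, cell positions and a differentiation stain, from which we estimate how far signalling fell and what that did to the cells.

1. Find out whether inhibition raises ligand expression. Measure transcripts for the relevant cytokines in knockdown and control cultures at several times. The precedent is the fly wing disc, where JAK/STAT limits production of its ligand, Unpaired. Depleting Stat92E or the receptor Domeless anteriorly drives the untargeted posterior above normal, sometimes far enough to switch its fate. Do not assume that mouse cells share this feedback until you have looked.

2. Select the inhibitor according to what happens to that ligand. This choice matters most, since it sets what the unlabelled cells are exposed to. A hairpin leaves surplus ligand free to spread. In the disc, a receptor without its intracellular domain captures ligand and blocks signalling without a comparable effect next door. If your cytokine rises, prefer an equivalent construct, after confirming that it binds the cytokine. Allow for a weaker block.

3. Seed separate wells with a non-targeting hairpin in the same layout. Subtract background, then divide red cells by control red cells and unlabelled cells by control unlabelled cells. Dividing by neighbours in the same well would conceal any stimulation and inflate the apparent knockdown.

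4. Confirm any ligand increase with an independent loss of function, such as a Stat3 knockout. This guards against hairpin artefacts, although it cannot establish direct repression.

5. Score differentiation in the unlabelled population too. Plot it and GFP against distance from the red cells, because neither the size nor the reach of an effect can be borrowed from the fly.

6. If the neighbours change, check that receptor knockdown does the same, then add the truncated receptor to those depleted cells. Aim the hairpin at the deleted region so that the trap survives. The neighbours should recover if escaping ligand was responsible.

7. Monitor survival and division whenever you swap the targeted cell type. Populations can differ in their need for the pathway, so a reciprocal experiment may not be an equivalent control.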